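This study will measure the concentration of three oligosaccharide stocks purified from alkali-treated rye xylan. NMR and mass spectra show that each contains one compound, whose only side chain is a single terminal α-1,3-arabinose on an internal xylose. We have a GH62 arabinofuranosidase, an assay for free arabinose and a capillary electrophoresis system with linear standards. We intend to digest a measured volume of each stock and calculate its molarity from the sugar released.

GH62 digestion can undercount arabinose when an adjacent xylose carries another arabinose or glucuronic acid, in which case GH51 may be needed to release it. Reports of that effect are mixed, and anyone with such substrates should check their enzyme on known examples. Here each molecule has only one side chain, so the neighbouring xyloses are bare. We will use GH62 alone as intended.

Each stock will be incubated with excess enzyme beside an undigested aliquot and an enzyme-only blank. A known substrate with isolated arabinose will confirm activity. We will accept a digest as complete when the starting peak has disappeared and the product migrates with the expected linear standard.

Free arabinose will be read from a calibration curve and corrected for the blanks. Since one mole of oligosaccharide yields one mole of arabinose, the stock concentration equals the corrected arabinose concentration multiplied by the total dilution factor. If starting material remains, we will check the enzyme and buffer and repeat the incubation before calculating a value.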